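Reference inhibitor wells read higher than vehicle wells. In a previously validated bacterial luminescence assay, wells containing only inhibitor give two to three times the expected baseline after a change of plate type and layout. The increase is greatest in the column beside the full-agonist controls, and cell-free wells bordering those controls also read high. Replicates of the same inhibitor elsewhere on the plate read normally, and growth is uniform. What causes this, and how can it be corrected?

This is optical crosstalk: light from the full-agonist wells is reaching the detector when their neighbours are read. High readings in adjacent cell-free wells are the giveaway, and the normal distant replicates clear the inhibitor.

- Return to the validated plate, or use opaque, solid-bottom plates. Black reduces crosstalk most, while white preserves weak signals.
- Leave one or two empty columns between bright controls and test wells.
- Update the reader's plate definition and read height, and use its crosstalk aperture if fitted. Lowering gain will not change the proportion leaking.

Confirm the fix with one bright well surrounded by medium, whose readings should approach those of distant blanks. Then rerun the affected plates, since software correction is unreliable when leakage exceeds the true signal.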